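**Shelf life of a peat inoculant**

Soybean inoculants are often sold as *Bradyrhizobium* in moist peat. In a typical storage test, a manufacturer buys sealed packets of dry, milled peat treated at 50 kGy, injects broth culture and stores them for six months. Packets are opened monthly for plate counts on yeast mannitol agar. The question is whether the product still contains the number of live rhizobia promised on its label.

A total count can pass a failing product. High radiation doses do not guarantee sterility in dry material, and the broth gives any survivors water and food. Their increase may conceal a decline in rhizobia. The dose alone cannot tell you whether a given lot is affected.

Before filling, moisten and incubate sample packets, and plate them repeatedly. If anything grows, autoclave the moist peat in suitable final containers shortly before use and retest it. Check that the rhizobia tolerate the heated peat.

For the storage test, inject replicate packets with sterile broth and shelve them beside the product. Plate both sets initially and every month through the sixth, recording the detection limit. Allow about ten days for colonies to develop, then test each type by strain-specific PCR.

The figure to compare with the label is fN, the confirmed fraction multiplied by the total count, expressed on the label's mass basis. When the broth-only packets stay blank and identity is confirmed, the total serves. Unchecked, it shows only the most rhizobia that could have been recovered.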